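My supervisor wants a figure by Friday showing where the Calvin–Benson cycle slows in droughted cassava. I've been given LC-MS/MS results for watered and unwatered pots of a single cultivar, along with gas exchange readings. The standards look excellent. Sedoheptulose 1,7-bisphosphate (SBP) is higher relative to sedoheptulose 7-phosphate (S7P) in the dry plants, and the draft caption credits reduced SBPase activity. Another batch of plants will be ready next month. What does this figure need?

Cassava leaves can carry SBP signal that newly fixed carbon doesn't reach, perhaps half the peak. It may be sequestered SBP or something that mimics it, and our standards would look excellent either way. If drought shrinks the working pools while that portion stays put, the ratio rises without any particular restriction at SBPase.

For Friday, then, I'll compare the profiles twice, once leaving SBP out, and build the caption on whatever agrees. I'll mark the ratio as unvalidated.

Next month I'll run an hour's ¹³CO₂ time course at ambient concentration, keeping growth light and temperature and clamping leaves unshaded. Both watering regimes need it, because I have no evidence that their inactive fractions match. Closed stomata could slow labelling generally, so I must see S7P reach a high plateau first.

With natural abundance accounted for, I'll take f as one minus the unlabelled fraction and plot (SBP × f_SBP)/(S7P × f_S7P) next to the uncorrected values. That presumes a fully renewed pool plus an inert one. Even a surviving difference would only suggest altered enzyme balance.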